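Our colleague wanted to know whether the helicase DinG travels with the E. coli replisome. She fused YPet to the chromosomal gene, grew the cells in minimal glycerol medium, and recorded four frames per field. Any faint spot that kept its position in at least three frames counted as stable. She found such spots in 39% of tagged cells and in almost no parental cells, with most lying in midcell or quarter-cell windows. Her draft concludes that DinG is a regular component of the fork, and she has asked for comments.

First, remove the dinG coding sequence from the fusion so that YPet alone is made from the same transcription and translation signals. The parental strain accounts only for noise and autofluorescence, whereas an unfused fluorophore can give stable-looking spots in something like 30% of cells. That would be most of the reported signal. Confirm similar brightness and growth, and build a separate control for any other promoter used. This background is unexplained and is not seen consistently across labs, so she must measure it herself.

Second, find out what the microscope can detect. Image tagged DnaX or HolD, present at three or four copies, and single-copy HolA. The lowest copy number that clearly beats background sets the limit.

Third, repeat the imaging with washed stationary-phase cells held in salts, verifying that they are not growing and that the replisome markers drop to background. Temperature-sensitive mutants are a risky substitute because 42°C can reduce foci even when replication is normal.

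Fourth, tally stable and transient spots separately in several independent experiments. Call the stable fraction f for the fusion and b for YPet alone. Provided real and background spots occur independently, the fraction with detectable specific foci is about (f − b)/(1 − b). Differences of a few points are within ordinary replicate scatter.

Fifth, divide the combined length of the position windows by the nucleoid length. This gives the share expected there by chance, which can be a large majority.

The draft can claim replication-associated binding only if the growing fusion strain exceeds both YPet alone and the non-replicating cells. An excess that survives without replication could be nonspecific DNA binding or slow diffusion. With no excess, she should write that binding was not detected at her calibrated limit, leaving open fewer copies, brief visits, or binding at a minority of forks. The 39% is not a minimum estimate of binding.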